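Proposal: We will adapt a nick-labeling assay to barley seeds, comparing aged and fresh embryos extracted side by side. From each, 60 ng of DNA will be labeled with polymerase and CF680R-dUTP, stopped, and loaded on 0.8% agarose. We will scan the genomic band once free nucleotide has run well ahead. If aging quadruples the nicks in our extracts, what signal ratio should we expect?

Review: Breakage during extraction is the obvious objection, but both groups are handled alike, and your fourfold figure already refers to the extracts. My concern is that position alone identifies the signal. Anything else that travels to the same place gets credited to the expected substance. In gas chromatography of leaves engineered to make the drug precursor taxadiene, a native compound emerges at almost the same moment and can pass for extra yield.

Your extra material comes with the label. CF680R-dUTP stocks contain fluorescent impurities that migrate with genomic DNA on agarose, however far the free nucleotide runs. Both bands will be too bright, so expect less than fourfold. Background equal to the fresh seeds' true signal would give 2.5-fold, understating the damage of aging.

Please pass every stopped reaction through a P30 gel-filtration spin column before loading. Include no-DNA and no-polymerase controls with the full amount of dye, and purify again unless both are nearly blank. Then subtract the no-polymerase signal and normalize to DNA measured after cleanup.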